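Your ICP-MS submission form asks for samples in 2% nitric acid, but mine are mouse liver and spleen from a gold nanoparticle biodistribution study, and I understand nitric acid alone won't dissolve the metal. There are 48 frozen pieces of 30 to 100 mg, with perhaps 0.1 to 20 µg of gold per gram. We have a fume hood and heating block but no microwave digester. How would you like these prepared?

Please digest them with nitric and hydrochloric acids, and submit them in about 2% nitric plus 2 to 3% HCl, noting the matrix on the form. You're right about nitric alone: chloride is needed to dissolve gold and keep it in solution. Your heating block is fine.

Weigh each piece into an acid-rated 50 mL polypropylene digestion tube. In the hood, add 1 mL of concentrated trace-metal-grade nitric acid and leave loosely capped overnight to limit foaming. Warm gradually to 90 °C and hold for one to two hours. If the digest remains dark or fatty, cool it, add 0.5 mL of 30% hydrogen peroxide dropwise, and reheat gently until bubbling stops.

Cool, add 1.5 mL of concentrated HCl, and heat at 80 to 90 °C for another hour. This forms aqua regia, so keep the tubes vented and away from organic solvents. Don't let them dry, as you can lose gold. Make up to 50 mL with ultrapure water, which puts your samples at roughly 0.06 to 40 µg/L. The low end is normally measurable, but for the smallest pieces you can halve all volumes to double the signal. Solutions should be clear. Redigest any residue, since filtering could remove gold.

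Include three reagent blanks, untreated tissue, three tissue samples spiked with your nanoparticles, and a digested aliquot of the dosing suspension. Send the spikes and blanks first so we can confirm about 85 to 115% recovery before you commit all 48. If recovery is low, extend the HCl step, with outsourced microwave digestion as the fallback.

Keep the digests cool and dark, and send at least 10 mL of each within a few days, with tissue weights and final volumes. Please flag the likely high samples, because gold carries over and we'll want to run those last.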